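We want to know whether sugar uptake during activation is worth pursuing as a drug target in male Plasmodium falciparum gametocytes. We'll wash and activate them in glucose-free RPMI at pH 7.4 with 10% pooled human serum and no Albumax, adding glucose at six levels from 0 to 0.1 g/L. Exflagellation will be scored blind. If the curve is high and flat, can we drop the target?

**Best answer:** Your horizontal axis shows what you pipette in, while the cells respond to the total, including whatever comes with the biological ingredients. If that hidden share is large enough, even an essential input gives a flat line. Plant biologists can be fooled this way when directing methylation to a DNA element in a leaf changes nothing, probably because the plant got there first.

Here the serum puts your zero at roughly 500 µM glucose. The response is half-maximal around 100 µM and complete around 300 µM, so all six points would lie on the plateau. You would abandon the target without having tested it.

Going serum-free creates another problem: exflagellation becomes unpredictable even with abundant glucose, probably because serum provides something else useful. Instead, use 0.1% serum for three brief, equally timed washes at 37°C and for activation. This lowers the background to about 5 µM while allowing full exflagellation when glucose is supplied. Verify in at least three cultures that your pool gives no centres without glucose, and that 2 g/L restores the count seen with glucose and 10% serum. Then run your six levels at that fixed serum concentration.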